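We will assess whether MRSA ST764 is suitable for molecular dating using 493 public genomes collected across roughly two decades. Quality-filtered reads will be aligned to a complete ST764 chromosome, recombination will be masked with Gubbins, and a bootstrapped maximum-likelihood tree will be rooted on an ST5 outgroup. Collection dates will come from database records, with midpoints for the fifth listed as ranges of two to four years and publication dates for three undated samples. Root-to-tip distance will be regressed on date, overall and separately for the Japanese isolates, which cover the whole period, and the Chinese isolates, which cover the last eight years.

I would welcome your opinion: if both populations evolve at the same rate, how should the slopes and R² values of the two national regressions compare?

The slopes should agree within sampling error, but the Chinese regression will probably have a lower R² and a less precise slope.

Each slope estimates the substitution rate, which is shared by assumption. R² also depends on how much divergence accumulates across the sampling window relative to the scatter among isolates. With even sampling, eight years gives roughly one sixth of the date variance of twenty. For illustration, given equal scatter, a Japanese R² of 0.7 would correspond to a Chinese R² of roughly 0.3.

Could the approximate dates upset the comparison? Midpoints are wrong by at most one or two years, in either direction, for only a fifth of samples. Spread across both countries, that would flatten even the Chinese slope by only a few per cent. Three publication dates among 493 will have little influence.

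The design is suitable for assessing temporal signal, and a lower Chinese R² with a similar slope is what a shared clock would produce.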